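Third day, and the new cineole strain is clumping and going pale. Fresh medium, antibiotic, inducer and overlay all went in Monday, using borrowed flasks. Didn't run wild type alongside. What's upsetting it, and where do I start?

My best bet is something in the setup, especially detergent residue in the borrowed flasks, with induction stress close behind. Clumping and paling are general stress responses, so I'd consider these causes:

- Residue can bleach cells quickly. Use your own flasks, or acid wash and rinse thoroughly with deionised water.
- Induction can drain pigment precursors or produce toxic intermediates. Let the culture establish first, then try a fifth as much inducer.
- The overlay can stress dilute cultures, and tolerance can depend on the medium. A cyanobacterium that tolerates dodecane on nitrate may be inhibited by it on urea. Use fresh, high purity solvent and add it once they're growing, trying about 72 hours first.
- The medium or antibiotic could be wrong. Check the recipe, resistance marker and dilution.

Today, look under the microscope for contaminants and streak a sample on rich agar. Rescue some cells by washing them into trusted medium without inducer or overlay.

Then restart from your plate or stock in your own flasks, using your production medium, with four conditions: neither addition, inducer only, overlay only and both. Add a borrowed flask with neither, plus wild type without antibiotic. The pattern should identify the culprit in about three days. If only wild type thrives, suspect the antibiotic or the strain itself. If everything pales, remake the medium and check the incubator.

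Assuming this is a phototroph, start around OD730 0.2 in modest light, since thin cultures bleach easily.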